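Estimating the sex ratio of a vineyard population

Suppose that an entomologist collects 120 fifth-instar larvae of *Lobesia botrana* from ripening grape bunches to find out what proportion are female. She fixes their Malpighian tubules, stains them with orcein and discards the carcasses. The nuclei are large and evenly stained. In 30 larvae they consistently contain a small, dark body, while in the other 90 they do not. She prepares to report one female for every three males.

Her slides establish only that at least a quarter are female. The body, called sex chromatin, consists of W chromosome copies, and in this species its appearance depends on age. It is distinct in third instars, dwindles or vanishes in highly polyploid fifth-instar nuclei, and is broken into pieces in adults. The 90 negatives are therefore of undetermined sex, whatever the quality of the stain.

For F females and U undetermined among N larvae, the female fraction runs from F/N to (F+U)/N, which here is 25% to 100%. No standard factor can narrow this range, because the share of females missed is unknown.

A useful answer requires another collection. Mature larvae should be sexed by their testes or ovaries, or kept until pupation. Alternatively, she can collect third instars, fix the tubules briefly in Carnoy fixative, stain with 1.5% lactic acetic orcein, and read many nuclei from each. Because the stage pattern is known from only one stock, she should accept absence as male only once independently sexed local females of that age reliably show the body.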